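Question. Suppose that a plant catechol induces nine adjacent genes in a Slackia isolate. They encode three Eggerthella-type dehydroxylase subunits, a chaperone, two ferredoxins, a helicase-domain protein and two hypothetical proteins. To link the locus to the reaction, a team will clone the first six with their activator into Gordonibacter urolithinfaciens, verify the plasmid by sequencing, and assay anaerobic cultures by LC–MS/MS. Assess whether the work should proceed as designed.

Model answer. The team has two guides to what belongs in the system, the cell's regulation and the database's labels, and has preferred the labels where they disagree. Genes switched on together often work together, whereas an uninformative name may reflect only our ignorance. Discarding such genes risks removing something needed to produce a functional enzyme, which a foreign cell may be unable to replace.

Three induced genes are being discarded here. If any is required, the assay will be negative and the correct locus may be dismissed. This remains a suspicion for Slackia, as detailed evidence covers just one locus in one host. That locus is a close match, however. In Gordonibacter, Eggerthella dopamine dehydroxylase depends on a helicase-domain protein and a hypothetical protein as well as a chaperone and two ferredoxins. They probably support expression, maturation and electron transfer, though their mechanisms are unproven.

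The design should be enlarged to all nine co-induced genes and the activator, under native regulation, using this cluster's own accessories. Once LC–MS/MS confirms product, single deletions can show which genes are needed. The team should measure both protein and product in each deletion strain, since lost protein points towards expression, while inactive protein suggests maturation or electron transfer. A gene should be left out of the final insert only when product still forms without it.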